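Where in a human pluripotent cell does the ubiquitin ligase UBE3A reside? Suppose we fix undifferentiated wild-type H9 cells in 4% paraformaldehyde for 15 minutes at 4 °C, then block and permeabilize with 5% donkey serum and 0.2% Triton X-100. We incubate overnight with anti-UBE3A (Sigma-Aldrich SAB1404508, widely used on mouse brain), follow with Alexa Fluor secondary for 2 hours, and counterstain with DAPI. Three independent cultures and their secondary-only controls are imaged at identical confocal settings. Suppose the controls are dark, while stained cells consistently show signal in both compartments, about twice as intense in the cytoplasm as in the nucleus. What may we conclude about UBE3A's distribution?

I start with what competes for the antibody. UBE3A is plausibly, very roughly, one ten-thousandth of cellular protein, so weak binding to abundant proteins could rival specific binding, especially overnight, when the true sites may saturate. Dark secondary-only controls say nothing about this, and performance in mouse brain does not establish specificity in human stem cells.

How much background would matter? With cytoplasm at 200 units and nucleus at 100, an off-target cytoplasmic contribution of 100 erases the difference, and 150 reverses it. That is plausible for an antibody unvalidated in these cells, and it would repeat in every culture.

I also wonder about fixation. Formaldehyde enters a monolayer quickly but crosslinks slowly, so 15 cold minutes could leave some soluble UBE3A extractable by Triton. Distorting the ratio twofold would require losing half of one pool preferentially, which I think less likely than background.

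I can conclude that the staining is stronger in the cytoplasm, but I cannot yet assign that distribution to UBE3A. I would stain UBE3A-knockout H9 cells alongside, or use a strong verified knockdown, and count only the signal that disappears in each compartment. Room-temperature fixation and fractionation with immunoblotting would then check the localization.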